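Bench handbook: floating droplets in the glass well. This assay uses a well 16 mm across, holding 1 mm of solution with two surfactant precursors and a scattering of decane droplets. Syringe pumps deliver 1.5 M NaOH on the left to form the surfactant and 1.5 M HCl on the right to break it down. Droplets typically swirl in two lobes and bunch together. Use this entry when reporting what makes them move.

1. Omit each precursor in turn, keeping both feeds, their rates and the depth fixed. Molar feeds alone can drive paired vortices, so flow away from the base does not prove Marangoni driving.
2. Score swirling and bunching separately, because their causes can differ. Whatever survives both omissions does not require the product surfactant.
3. Compare speeds, since the surfactant may still contribute to a surviving swirl.
4. Density-match the feeds and bath with an additive of little surface activity. Buoyancy remains unproven unless this weakens the flow.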